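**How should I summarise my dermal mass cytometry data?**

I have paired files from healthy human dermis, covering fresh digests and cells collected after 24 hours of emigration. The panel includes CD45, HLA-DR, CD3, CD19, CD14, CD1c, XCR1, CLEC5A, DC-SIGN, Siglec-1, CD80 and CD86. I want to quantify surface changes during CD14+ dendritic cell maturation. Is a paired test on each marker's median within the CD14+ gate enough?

**Best answer:** Pairing is fine, but calculate those medians on CD14+CD1c+ cells in every file. Digested dermis contains CD14+CD1c− macrophages that hardly emigrate. With a broad gate, a macrophage marker could therefore plunge without any individual cell changing its expression.

Take live CD45+HLA-DR+ singlets, drop anything positive for CD3, CD19 or XCR1, and display CD14 versus CD1c. Use metal-minus-one controls for both sample types, because emigrants stain somewhat less for CD1c and the dim ones count. Analyse the digest's CD1c− fraction separately.

Your instrument cannot see autofluorescence, which normally helps remove resident macrophages, so inspect the fresh double positives carefully. They should be high for CLEC5A, negative for surface DC-SIGN, and lower for Siglec-1 than the macrophages. Use these only as identity checks, since several lectins are lower on emigrants. Then read maturation from CD80 and CD86.

Other groups have had mixed results with this division. On your next donor, also run a digest of the tissue after emigration, and make sure the CD14+CD1c− population turns up mainly there.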